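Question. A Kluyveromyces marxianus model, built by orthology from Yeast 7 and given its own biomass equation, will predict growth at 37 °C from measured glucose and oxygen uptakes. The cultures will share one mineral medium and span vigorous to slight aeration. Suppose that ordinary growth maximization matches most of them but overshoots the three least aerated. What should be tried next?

Model answer. The misfit would be confined to conditions where one resource runs short. Scarcity rewards an optimizer for finding substitutes, and it cannot tell a real pathway from an annotation mistake. A network can thus look accurate until a particular constraint bites.

Oxygen is the scarce resource here, and the borrowed reactions are possible sources of a false substitute. Treating the overshoot as physiology could assign this yeast an energy cost that it never pays.

In the parent model, constraining both uptakes still leaves growth inflated at high glucose-to-oxygen ratios, through a loop involving the unsupported mitochondrial aspartate transporter r_1117. The fix there is bounds of (0, 0). Inheritance of the fault is only a suspicion, so search for the reaction by its equation. If present, close it throughout, sparing the aspartate-glutamate exchanger. If it is responsible, the three high predictions should fall and the rest scarcely change.

If it is absent, or an excess persists, minimize summed absolute flux at optimal growth in the worst culture. Trace loops carrying far more flux than the uptake, and test their undocumented steps one at a time across all cultures, before altering ATP maintenance.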